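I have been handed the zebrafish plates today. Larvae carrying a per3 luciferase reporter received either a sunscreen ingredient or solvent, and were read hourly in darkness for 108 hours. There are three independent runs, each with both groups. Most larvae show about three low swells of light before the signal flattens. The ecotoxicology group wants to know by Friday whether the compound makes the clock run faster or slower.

My first thought is to fit a cosine and test the periods. But with so few faint cycles, a change in shape can pass for a change in speed. If the last of three troughs slips by two hours, the trough period gains an hour even though the peaks may stay put. Larvae sharing that distortion would give me a convincing p-value, and another marker could give an equally convincing one in reverse. I need to know whether the direction survives a change of estimator.

I will remove spikes and the first 12 hours, subtract a centered 24-hour moving average, and smooth over three hours. That leaves hours 24 to 96 for every estimator.

Separately, I will remove an exponential trend from each raw trace and test whether its circadian spectral peak exceeds a 1/frequency² background. I need the fraction passing in each group, since barely rhythmic controls make a poor reference.

Then comes the essential part. Each larva gets five periods: τ from y = A·exp(−kt)·cos(2πt/τ + φ), and the mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. Averaging them would bury any contradiction. I will plot their standard deviation divided by their mean, by group. A few percent is reassuring and around a tenth is worrying, though neither is a validated cutoff.

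For each estimator, I will compare group means with 10,000 label permutations within runs, apply a Bonferroni correction, and report the difference.

If all five point the same way, I will give the direction and range, even if some miss significance. An effect in only one is tentative. If significant effects oppose each other, Friday's answer is that no consistent period change could be established.

Evidence on how often this happens is thin, and no estimator is known to be best, so I will ask for a second reporter as a check.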